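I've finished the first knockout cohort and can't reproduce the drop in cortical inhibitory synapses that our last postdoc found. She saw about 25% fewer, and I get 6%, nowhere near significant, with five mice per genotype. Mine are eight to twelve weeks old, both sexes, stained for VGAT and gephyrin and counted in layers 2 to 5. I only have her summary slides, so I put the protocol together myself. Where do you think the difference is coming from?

My best bet is that you're measuring different things. Averaging layers 2 to 5 could dilute a 25% loss confined to one layer, or to perisomatic synapses, to about 6%. Age or sex differences come next, then markers, thresholds and pairing rules. Her estimate may also have been high by chance.

Check your confidence interval first, using mice as the replicates. If it includes a 25% drop, you haven't excluded her result. Then split your counts by layer and compartment, treating that as exploratory.

Before breeding more, ask her or your PI for the raw images, markers, cortical area, ages and sexes, and run those images blind through your pipeline. If her effect disappears, suspect the analysis. If it holds, match her conditions in a cohort powered for about 15%. If she counted perisomatic synapses without requiring gephyrin, first try VGAT with GABA-A alpha1 on spare sections, since some somatic PV synapses have too little gephyrin to enter your count.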